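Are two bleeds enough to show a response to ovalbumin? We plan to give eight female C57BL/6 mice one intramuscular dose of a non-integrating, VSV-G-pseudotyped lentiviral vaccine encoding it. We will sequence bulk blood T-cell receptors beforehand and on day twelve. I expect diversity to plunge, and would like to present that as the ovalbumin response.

**Best answer:** Empty vector also cuts diversity about tenfold in these mice, so you would see that plunge without any ovalbumin. Add an empty-vector group matched for production, dose, route and schedule, and sequence both groups with equal RNA input and depth.

For each mouse, add up the frequencies of clonotypes above 1%. Expect roughly four times the share with vaccine, and judge that gap against mouse-to-mouse variation. Then inspect individual β-chain V and J segments for biases recurring only in vaccinated mice. Attribute to ovalbumin only what exceeds the control.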